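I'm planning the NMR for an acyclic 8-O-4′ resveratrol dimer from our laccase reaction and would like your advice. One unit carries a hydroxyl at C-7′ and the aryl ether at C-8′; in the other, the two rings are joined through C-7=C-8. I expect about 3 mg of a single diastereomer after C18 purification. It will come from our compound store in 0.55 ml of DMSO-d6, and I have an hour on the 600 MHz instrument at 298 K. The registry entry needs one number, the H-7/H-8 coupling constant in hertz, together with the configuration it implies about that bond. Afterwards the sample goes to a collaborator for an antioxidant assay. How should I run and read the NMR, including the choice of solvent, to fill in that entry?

The coupling you need is across the C-7=C-8 double bond. With an 8-O-4′ dimer it is tempting to change solvent, because the H-7′/H-8′ coupling used to assign erythro or threo depends on rotamer populations, and DMSO can blur that distinction by competing for hydrogen bonds. But that concerns the saturated, primed unit. Your alkene cannot rotate, and its coupling is typically about 16 Hz for an E stilbene and 12 Hz or a little less for Z, essentially regardless of solvent.

Would you have enough signal? Taking a molecular mass near 470, 3 mg in 0.55 ml is about 12 mM, which is ample. DMSO's viscosity broadens lines slightly, but nowhere near enough to confuse those values. Could the two vinyl protons be too close together? Assuming a typical separation near 0.1 ppm, you have 60 Hz between them, so the doublets will lean toward each other, but the spacing within each still equals J. Aromatic signals may fall nearby, though their splittings of about 8 and 2 Hz are distinctive. None of this justifies stripping off DMSO and risking material your collaborator needs.

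So run the sample as supplied, in DMSO-d6 at 298 K. Shim and collect an ordinary proton spectrum with 16 to 32 scans, an acquisition time of about four seconds and minimal line broadening. Find the two one-proton doublets with matching splittings, expected around 6.8 to 7.1 ppm for E or 6.3 to 6.6 ppm for Z, well downfield of the oxygenated methines. Enter the measured splitting in hertz, with E if it is near 16 or Z if it is near 12. I expect E if you started from trans-resveratrol, and I am very confident this measurement will distinguish them within your hour. Since stilbenes can photoisomerize, keep the sample protected from light so that the entry still describes what your collaborator receives.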